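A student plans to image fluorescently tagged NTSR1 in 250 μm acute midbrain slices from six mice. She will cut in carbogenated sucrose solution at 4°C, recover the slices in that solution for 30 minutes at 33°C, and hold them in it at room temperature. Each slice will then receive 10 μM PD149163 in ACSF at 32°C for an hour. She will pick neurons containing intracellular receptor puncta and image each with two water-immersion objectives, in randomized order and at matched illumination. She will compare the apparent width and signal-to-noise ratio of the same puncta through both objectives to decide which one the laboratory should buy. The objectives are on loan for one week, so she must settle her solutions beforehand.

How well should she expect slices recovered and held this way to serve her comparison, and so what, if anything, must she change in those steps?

Sucrose cutting solutions replace much of the sodium chloride to limit swelling and excitotoxic injury. Many protocols move slices into ordinary ACSF for recovery or holding, so keeping them in sucrose may look like a mistake. Whether it matters depends on what the student needs, which here is a supply of fluorescent puncta in reasonably intact tissue.

Could the holding solution prevent those puncta from forming? Prolonged low sodium may change excitability, and sodium can influence agonist binding to NTSR1. However, the agonist is applied in ACSF at 32°C for a full hour. That is ample time for the extracellular fluid in a 250 μm slice to exchange, and it should be ample for receptor internalization. The slices have also had oxygenation and a warm recovery. Some neurons may fare poorly, but she chooses ones that contain puncta. That selection would bias an estimate of how many neurons respond, whereas it is entirely appropriate for testing lenses.

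Could sucrose affect the optics? It raises the refractive index of the solution, which might trouble one water-immersion objective more than the other. The same hour in ACSF should wash it out before either is used.

Next, consider whether one objective could be given better specimens. Slices held longer may scatter more light, mice may express different amounts of receptor, and endosomes vary in size and depth. Yet each punctum is seen through both objectives, so its mouse, holding time and overlying tissue are the same for both measurements. Bleaching and movement can change a punctum between images, but randomizing the order keeps these from consistently favouring one lens, and illumination is matched. Any remaining advantage in resolution or light collection is what the laboratory would be paying for.

She can be quite confident that these slices will serve the comparison well. She should go ahead with recovery and holding as planned, with no change to either step.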